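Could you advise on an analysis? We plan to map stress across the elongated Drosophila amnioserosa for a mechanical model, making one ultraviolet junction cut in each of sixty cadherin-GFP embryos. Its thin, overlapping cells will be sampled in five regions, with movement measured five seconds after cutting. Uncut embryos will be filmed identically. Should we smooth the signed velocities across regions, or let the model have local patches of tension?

Drift is the usual concern with such small displacements, but your uncut embryos will reveal it. I'm more concerned that each point on the map gets assigned to the one structure you can see, although the shot can injure others. When hidden structures are unevenly distributed, a map of responses may partly be a map of collateral damage.

Amnioserosa nuclei often reach beyond their own cell's apical outline and sit below junctions. A cut there can look perfectly clean and still strike one. Such hits correlate with outward movement in a tissue that otherwise moves inward, though the reason hasn't been established. Smoothing would blend those cuts in and make compression look weaker. Allowing patches could build fictitious tension into the model. Neither fit can tell you which cuts were affected.

So collect that information at the microscope. Record histone-RFP alongside cadherin-GFP, and take a stack through the nuclei immediately before each cut. Use pilot shots to see how far damage spreads, and keep at least that far from every nucleus, including the neighbours'. Take a second stack afterwards and score it for hits with the velocities concealed. Build the map from cuts that spared nuclei, listing the others separately by region. Give the model a patch of tension only where outward movement remains among the spared cuts.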